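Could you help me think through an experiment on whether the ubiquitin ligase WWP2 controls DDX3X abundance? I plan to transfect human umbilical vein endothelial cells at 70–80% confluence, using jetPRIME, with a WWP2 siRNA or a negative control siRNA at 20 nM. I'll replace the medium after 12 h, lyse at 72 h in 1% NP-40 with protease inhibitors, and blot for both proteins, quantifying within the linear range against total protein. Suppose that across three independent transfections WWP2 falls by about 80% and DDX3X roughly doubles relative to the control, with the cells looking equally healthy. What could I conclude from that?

Let's follow a cell through this. For twelve hours it takes up polymer and RNA, which can be stressful, and then it gets fresh medium. WWP2 message is cut, the existing protein decays, and DDX3X has a couple of days to approach a new level.

Meanwhile, the guide strand also meets partly matching transcripts. Could that give us our doubling? Such pairing happens at 20 nM, and our negative control has a different seed, so it won't reproduce it. But it mostly lowers its targets modestly. We would need it to hit a DDX3X regulator hard enough to double the one protein we chose beforehand, in the direction predicted for losing a ligase. That is possible, but less likely than an effect of the 80% WWP2 loss we measured.

Is the cell still stressed when we lyse it? DDX3X enters stress granules, which could alter its recovery in NP-40. Yet we would need roughly half of it to be left behind in the controls alone. Both cultures had the same reagent, have had sixty hours to recover and look equally healthy, so that is a poor explanation.

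We can reasonably read this as evidence that WWP2 normally holds DDX3X abundance down in these cells. A second, non-overlapping siRNA or an siRNA-resistant rescue would secure the attribution, since we have used one sequence. We haven't yet shown direct ubiquitination or altered degradation, which would take DDX3X mRNA, half-life and ubiquitination measurements.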